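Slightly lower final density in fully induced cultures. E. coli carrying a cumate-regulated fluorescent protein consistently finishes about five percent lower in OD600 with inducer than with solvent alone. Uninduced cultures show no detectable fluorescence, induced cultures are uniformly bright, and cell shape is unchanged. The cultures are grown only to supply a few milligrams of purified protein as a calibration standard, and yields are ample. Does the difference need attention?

No, it needs no attention. A five percent drop in final OD600 is a normal, small cost of making a foreign protein, because the cells divert resources from growth. Uniform brightness, unchanged cell shape and no detectable fluorescence without inducer all point to a healthy, well-controlled strain. Since yields are ample, keep the same cumate dose and harvest as usual, starting each batch from a frozen stock and an uninduced starter.

For a calibration standard, effort is better spent on the purified protein:

1. Let the chromophore mature fully before measuring it. Overnight at 4°C with access to air is usually enough, although slow red proteins may need longer.
2. Determine concentration from the chromophore's absorbance peak and its published extinction coefficient, because total protein assays also count immature molecules and contaminants.
3. Use a consistent buffer, usually around pH 7.5 to 8, since fluorescence can depend on pH. Adding about 0.1 mg/mL BSA to working dilutions limits losses to plastic.
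4. Store single-use aliquots in the dark at minus 80°C, and keep a few back to compare with the next batch.

The growth difference would only be worth revisiting if it widened markedly, dim cells appeared or the yield fell short.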